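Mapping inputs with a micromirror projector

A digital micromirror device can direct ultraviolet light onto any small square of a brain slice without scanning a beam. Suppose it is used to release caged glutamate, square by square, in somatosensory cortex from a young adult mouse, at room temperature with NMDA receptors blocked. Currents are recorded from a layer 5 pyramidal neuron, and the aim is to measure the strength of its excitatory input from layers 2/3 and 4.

The usual single map underestimates input, because uncaging also recruits parvalbumin (PV) inhibition. Conventional one-photon maps of these pathways miss about a third of what appears with PV cells silenced, so expect a shortfall with a projector too. Express halorhodopsin in PV cells, and map each neuron with and without 593 nm light, from 7 ms before to 60 ms after each flash. Check that the light at least halves fast inhibition and leaves opsin-negative slices unaffected. Which map better reflects true wiring is unsettled, so report both, layer by layer.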